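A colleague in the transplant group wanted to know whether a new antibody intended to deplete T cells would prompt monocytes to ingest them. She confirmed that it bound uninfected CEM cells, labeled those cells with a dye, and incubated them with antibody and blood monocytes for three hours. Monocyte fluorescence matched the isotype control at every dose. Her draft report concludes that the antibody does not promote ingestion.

That conclusion is premature. CEM cells are larger than monocytes and may resist engulfment however well the antibody binds. She should repeat the titration with smaller, primary CD4+ T cells, confirming binding and running the line alongside. For each target, she should subtract the isotype control's percentage of target-positive monocytes from the test antibody's, using surface CD3 to exclude attached cells. The concern comes from limited HIV work, with mixed results across labs, so this direct check matters. Uptake of primary cells alone would show that her original target hid the activity.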